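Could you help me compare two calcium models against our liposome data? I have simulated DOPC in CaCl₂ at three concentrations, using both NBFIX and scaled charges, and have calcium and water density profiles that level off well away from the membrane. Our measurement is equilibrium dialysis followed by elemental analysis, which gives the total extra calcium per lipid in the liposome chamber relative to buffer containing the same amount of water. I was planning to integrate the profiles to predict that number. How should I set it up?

Density profiles mislead when the question is how many ions touch the lipids, because coordinated and fully hydrated calcium can occupy the same depth. Your dialysis measurement includes all the extra calcium, whether it is coordinated, separated by water or in the diffuse layer. Integrating the profiles is therefore right, and counting only direct contacts would measure a different quantity.

1. Center the bilayer in each frame and average the calcium and water number densities over the equilibrated part of the run.
2. Take the calcium-to-water ratio, r, from the distant plateau. The bulk concentration is 55.5 M × r.
3. Integrate over the whole box to obtain the excess per leaflet, Γ = ½∫[ρ_Ca(z) − rρ_water(z)] dz.
4. Multiply Γ by the area per lipid to get excess ions per lipid.
5. Plot this against each run's own bulk concentration, and add the dialysis values at their final buffer concentrations.

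Estimate uncertainty from time blocks, since noise in r carries through the entire integral. Also make sure that calcium keeps moving between the interface and the solution before you trust the averages.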